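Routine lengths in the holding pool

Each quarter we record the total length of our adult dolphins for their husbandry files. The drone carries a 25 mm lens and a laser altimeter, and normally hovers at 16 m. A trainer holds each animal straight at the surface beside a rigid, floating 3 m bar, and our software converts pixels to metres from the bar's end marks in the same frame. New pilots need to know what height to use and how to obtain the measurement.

Keep the usual 16 m. Low flights cost precision when scale comes from an altimeter, because a height error of a few tenths of a metre is then around 2% of every length. Here the bar supplies the scale. The laser reading never enters the calculation, so climbing would only sacrifice detail.

1. Hover with the camera pointing straight down and both dolphin and bar near the image centre. This limits perspective error.

2. Apply the lens calibration, so that distortion does not stretch one object more than the other.

3. Select frames in which the animal is straight and level with the bar. The two share a scale only when they are equally far below the camera.

4. Mark the rostrum tip, the fluke notch and the bar's end marks. Calculate length as 3 m × dolphin pixels / bar pixels, a ratio in which height cancels.

5. Repeat over several hovers and file the mean and standard deviation, so that variation in posture and marking is on record.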